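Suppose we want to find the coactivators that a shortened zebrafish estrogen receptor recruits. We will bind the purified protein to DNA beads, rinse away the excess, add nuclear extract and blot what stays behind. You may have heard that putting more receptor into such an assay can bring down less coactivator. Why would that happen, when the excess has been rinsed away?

Nobody knows the cause. Receptor leaving the beads might tie up coactivators in solution, or crowding or aggregation might hide its binding surfaces. The effect itself is established for the truncated androgen receptor ARv7 in HeLa extract, at about four times its best input, while agonist-bound full-length receptor tolerates more protein. For our fish receptor, that is a reason to check. Choosing inputs by recovery is workable, although not shown to compare isoforms better than matched loading. So take several amounts of each form through the whole pulldown, and use whichever best recovers a known coactivator, even if the forms differ.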